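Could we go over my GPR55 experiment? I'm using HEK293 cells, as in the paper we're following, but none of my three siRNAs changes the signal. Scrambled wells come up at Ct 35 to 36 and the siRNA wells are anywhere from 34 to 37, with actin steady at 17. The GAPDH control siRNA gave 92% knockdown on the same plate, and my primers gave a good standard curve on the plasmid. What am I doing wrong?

Your HEK293 cells most likely express almost no GPR55, so there is nothing to knock down. Ct 35 to 36 against actin at 17 is near the detection limit, where a spread of 34 to 37 is ordinary sampling noise. Your controls show that the transfection works and the primers amplify.

Check the paper's methods for a stable line or a GPR55 plasmid, since HEK293 is commonly used as a host for the transfected receptor. If they did use endogenous GPR55, their stock may differ from yours, so ask for their cells and raw Ct values. A knockdown graph alone doesn't establish expression, because relative qPCR sets the control to one however faint it is.

To confirm, run one plate with your cDNA, no-RT and water controls, and cDNA from a source known to express GPR55, such as spleen. Treat the RNA with DNase, because the coding sequence lies in one exon and genomic DNA could explain your whole signal. The positive cDNA also tests reverse transcription of the target, which a plasmid curve cannot.

To study endogenous function, shortlist lines in DepMap or the Human Protein Atlas, cross-check them in untreated samples from unrelated RNA-seq datasets, and choose one with a Ct below about 30 in your hands. To study signalling or validate the siRNAs, express GPR55 in your HEK293 cells alongside an empty vector control and measure knockdown at 48 hours, ideally by protein. First check that the siRNAs target sequence present in the construct, as most plasmids lack the UTRs.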